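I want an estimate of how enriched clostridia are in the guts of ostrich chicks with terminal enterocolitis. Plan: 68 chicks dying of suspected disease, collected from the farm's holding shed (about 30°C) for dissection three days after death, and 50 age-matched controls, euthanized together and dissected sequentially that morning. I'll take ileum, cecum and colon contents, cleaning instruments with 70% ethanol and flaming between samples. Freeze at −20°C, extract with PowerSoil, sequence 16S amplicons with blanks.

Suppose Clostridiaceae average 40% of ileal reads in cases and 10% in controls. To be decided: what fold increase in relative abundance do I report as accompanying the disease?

Your cases will have spent three days dead at about 30°C, while your controls will have waited a few hours at most. A warm carcass is an excellent anaerobic incubator: the mucosa breaks down, nutrients are released, and clostridia multiply while many other gut organisms decline. Moving from 10% to 40% of reads requires only a sixfold gain relative to the rest of the community, or fewer than three extra doublings. Three days allows far more than that, so decomposition alone could produce your whole difference. Flaming, freezing and blanks cannot correct growth that has already happened inside the bird.

Sequential dissection could also cause some drift among the controls. That should be much smaller, and you can check it against dissection order, but a morning's trend cannot be extrapolated to 72 hours. Because every case has the long delay and no control does, statistical adjustment cannot separate disease from decay.

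You should not report any fold increase as accompanying the disease from this design. The fourfold ratio describes three-day-old diseased carcasses versus fresh healthy ones and is probably substantially inflated by postmortem growth, although real enrichment may also exist. Instead, sample moribund chicks immediately after euthanasia, confirm enterocolitis histologically, and euthanize controls one at a time so that the interval to freezing matches. Holding some control carcasses in the shed for three days would show how large the artefact is, but only fresh cases will give you the enrichment present at death.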